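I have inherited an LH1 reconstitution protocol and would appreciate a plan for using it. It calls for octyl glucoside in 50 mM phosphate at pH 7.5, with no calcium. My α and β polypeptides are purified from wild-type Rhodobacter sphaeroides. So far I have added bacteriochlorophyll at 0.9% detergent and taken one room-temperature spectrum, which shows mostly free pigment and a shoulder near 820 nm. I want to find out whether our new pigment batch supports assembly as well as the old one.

Dilute the detergent further, because that is what encourages the polypeptides and pigment to associate. A modest B820 shoulder at 0.9% octyl glucoside is a reasonable starting point, and you have not yet reached the conditions that form LH1.

The buffer would deserve attention if you were testing the calcium dependence of a marginally stable engineered pair. Such pairs can lose calcium-free assembly at ionic strengths well below the roughly 0.12 M of your phosphate. Your chains, however, are wild type from a species whose LH1 assembles well in phosphate without calcium. Keep the inherited protocol and proceed as follows.

1. Prepare parallel mixtures from the same α and β stocks in phosphate with 0.9% octyl glucoside. Use the same protein concentration in each.

2. Check the concentrations of both pigment stocks by absorbance. Add equal amounts of old and new pigment to their respective tubes, keeping the solvent volume small and equal. Work in dim light to limit pigment damage.

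3. Record a starting spectrum, dilute to 0.75% with detergent-free buffer, and scan again once the signal settles. Continue to about 0.64%. Look for the B820 band to grow relative to free pigment, and allow for dilution when comparing absolute heights.

4. Choose the detergent concentration that gives the best B820 formation with the old batch, and use it for both batches.

5. Chill the samples to 4 °C for the same length of time to form LH1. Scan them cold, making sure that the cuvettes have not fogged.

6. Compare the amounts of B820 and LH1 relative to unbound pigment, and then check separately that the peak wavelengths agree. Repeat with fresh mixtures to see how much your preparations vary.

If the batches agree within that variation, use the new pigment. If only the new batch performs poorly, examine it for degradation. If both do, check the polypeptide stocks and detergent concentration.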